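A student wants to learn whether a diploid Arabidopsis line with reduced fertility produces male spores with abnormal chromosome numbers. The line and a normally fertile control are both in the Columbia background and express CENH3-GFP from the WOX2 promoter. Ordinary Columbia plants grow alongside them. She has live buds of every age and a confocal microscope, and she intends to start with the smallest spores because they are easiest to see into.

**1. Which spores should she score, and why?**

She should score late uninucleate microspores. Meiocytes, tetrad spores and young microspores typically contain one green autofluorescent dot, with or without a transgene. It looks like a centromere and persists until the mid-uninucleate stage. The WOX2 reporter becomes visible only at the late uninucleate stage, so a normal young spore may appear to have one chromosome. Late uninucleate spores have lost the false dot, gained real labeling and kept a single decondensed nucleus. After that, mitotic doublets, diffuse vegetative signal and condensed generative and sperm nuclei spoil the count.

**2. How should she collect the data?**

She first confirms the construct. WOX2 is suitable, whereas 35S does not label the gametophyte and LAT52 swamps pollen with fluorescence. Endogenous CENH3 must remain, since the C-terminal fusion cannot substitute for it.

Next, she images bud series from the diploid reporter control and ordinary Columbia at the same settings, looking for the stage with clear reporter dots and no dot in nontransgenic spores. Findings differ between laboratories, so she needs this check before trusting the timing.

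She then selects enlarged, vacuolate spores with one nucleus and no doublets. She counts through whole-nucleus z-stacks, aiming for three replicates of at least 100 spores per line, and notes large or bright dots that may be merged centromeres. Finally, she compares the full distribution with the control's.

**3. What can she conclude from the counts?**

At this stage, errors lower the count. Most normal spores show five dots, but she should expect roughly one in seven to show fewer. Six dots are therefore good evidence of a gain, and nine or ten suggest an unreduced spore. Four dots do not establish a loss. If low counts are more common than in the control, she should examine meiosis II spreads and look for micronuclei in tetrads.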